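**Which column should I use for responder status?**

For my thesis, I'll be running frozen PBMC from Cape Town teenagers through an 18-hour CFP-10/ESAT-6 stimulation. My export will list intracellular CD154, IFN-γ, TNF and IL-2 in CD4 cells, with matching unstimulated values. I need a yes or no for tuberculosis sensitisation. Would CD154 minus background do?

**Best answer:** Use a combined "IFN-γ or TNF or IL-2" gate. In this setting, over half of eventual converters show net CD154 while their interferon-gamma release assay (IGRA) is negative, and only the cytokines increase significantly on conversion. Run the paired counts through the MIMOSA package, and answer yes when the false discovery rate is 0.01 or lower and the frequency reaches three times background. Labs get different results with CD154, so trust it only if it separates your own IGRA-negative and IGRA-positive donors. Until then, go with the cytokine gate.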